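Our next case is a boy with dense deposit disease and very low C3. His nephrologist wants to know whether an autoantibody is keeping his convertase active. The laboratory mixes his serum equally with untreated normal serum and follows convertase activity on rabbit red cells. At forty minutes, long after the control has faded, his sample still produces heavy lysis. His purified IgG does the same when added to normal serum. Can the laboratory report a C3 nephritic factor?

Whole serum contains properdin, so a whole-serum assay reveals the antibodies that can work in its presence. That matters when the result is negative, because some nephritic factors stabilize only after properdin is blocked. Those same antibodies can stay positive in an ELISA with a little added properdin and be mistaken for independent ones.

Now look at this boy's result. It is strongly positive in untreated serum. Properdin has plainly not hidden his activity, so the routine assay answers the question. Let us go through how you would document it.

First, use the equal mixture with normal serum, because a patient who has consumed his C3 may otherwise build too little convertase. Second, assemble convertases on rabbit erythrocytes with C5 blocked, sampling over time, and develop lysis in a separate step. Third, score when the control has returned to background, usually around thirty and forty minutes. Take most care over this choice, since normal convertases also give lysis if you read too early.

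Fourth, divide his mean lysis at those times by the mean for pooled normal serum in the same run. Fifth, compare that ratio with the healthy donors' mean ratio plus three standard deviations, having checked the donors for outliers. Finally, show that purified immunoglobulin transfers the activity to normal serum, because an inherited complement variant can also prolong convertase activity. His IgG transfers it strongly.

So yes, you report C3 nephritic factor activity, and you can do it today. You leave the subtype unstated, since both dependent and independent antibodies give this picture. If someone later wants that distinction, you can compare stabilization with and without properdin. His nephrologist asked whether a stabilizing autoantibody is present, and you have shown that it is.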